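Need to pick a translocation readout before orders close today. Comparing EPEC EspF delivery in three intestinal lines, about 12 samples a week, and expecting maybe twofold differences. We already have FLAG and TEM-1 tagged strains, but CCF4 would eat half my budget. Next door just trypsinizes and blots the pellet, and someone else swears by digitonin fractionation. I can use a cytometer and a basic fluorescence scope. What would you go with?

I'd use the FLAG strain with detergent fractionation and skip CCF4. Twelve samples is a manageable blot, and twofold is detectable with about four independent repeats. Choose Triton over digitonin, because EspF targets mitochondria and a digitonin cytosol fraction can miss it. Blotting a trypsinized pellet also counts EspF inside attached or internalized bacteria, and both attachment and uptake may differ between your lines.

Order anti-FLAG, Triton X-100, protease inhibitors, a total protein stain and an antibody to a bacterial cytoplasmic protein such as DnaK or RpoA.

1. Preactivate EPEC in DMEM for about three hours, then infect equally confluent monolayers at an MOI of 50 to 100 for about an hour.
2. Wash, lyse in 0.5% Triton for ten minutes on ice, and spin at 16,000 g for 15 minutes.
3. Blot supernatants from all three lines together, with a dilution series to confirm linearity, and normalize to total protein.
4. Probe both fractions for the bacterial marker. It should stay in the pellet, where it also indicates attached and internalized bacteria combined. Include a tagged escN mutant if you can get one.

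TEM-1 on the cytometer is better if you need the percentage of injected cells or many more samples, but dye loading and efflux vary between lines and could mimic a twofold difference. Your scope is best used for a quick FLAG stain to see whether delivery is patchy. If the lines differ, also count internal bacteria by staining EPEC in different colors before and after permeabilizing, since any secreting from inside could add to the band. Low or similar uptake leaves injection a reasonable explanation.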